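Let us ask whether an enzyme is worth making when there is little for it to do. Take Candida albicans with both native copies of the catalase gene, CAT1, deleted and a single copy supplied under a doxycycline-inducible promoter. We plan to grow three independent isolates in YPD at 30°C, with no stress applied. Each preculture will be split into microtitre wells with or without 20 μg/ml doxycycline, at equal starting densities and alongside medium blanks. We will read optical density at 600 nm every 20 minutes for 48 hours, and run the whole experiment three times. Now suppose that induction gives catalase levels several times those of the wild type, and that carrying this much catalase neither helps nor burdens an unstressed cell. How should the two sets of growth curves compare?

Suppose the induced wells grew more slowly in all three isolates and all three experiments, with clean blanks, and catalase was declared costly. The step those controls could not see is the addition of doxycycline, since drug and induction always occur together. Doxycycline binds iron and can impair mitochondrial translation, so a direct effect is conceivable.

To mislead, however, it would have to slow growth measurably at 20 μg/ml in rich medium. Candida albicans is quite tolerant of the drug, and its inducible systems are routinely used at this concentration and up to about 50 μg/ml. Appreciable inhibition generally needs much higher doses or an added pressure, such as iron limitation or an azole. Neither applies in YPD here, so any effect should be slight.

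The opposite mistake would be an apparent benefit of induction because the uninduced cells have almost no catalase. That would require endogenous peroxide to limit their growth. Without applied stress, peroxiredoxins and glutathione-dependent enzymes cope with that load, and catalase-deficient cells grow essentially normally. A difference in peroxide survival would be expected, but this experiment does not impose that challenge.

A third possibility is optical, because doxycycline is yellow and darkens as it ages. It absorbs very little at 600 nm, however, and any contribution would be tiny beside the turbidity of a grown culture. Blanks containing the drug would remove it.

Under the stated assumption, the two sets of curves should essentially coincide, with the same lag, exponential growth rate and final density within ordinary well-to-well scatter. Both should level off well before 48 hours. Including the parental strain with and without doxycycline is an inexpensive way to assign any small difference that does appear, but there is no good reason to expect the drug to create a false fitness cost here.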